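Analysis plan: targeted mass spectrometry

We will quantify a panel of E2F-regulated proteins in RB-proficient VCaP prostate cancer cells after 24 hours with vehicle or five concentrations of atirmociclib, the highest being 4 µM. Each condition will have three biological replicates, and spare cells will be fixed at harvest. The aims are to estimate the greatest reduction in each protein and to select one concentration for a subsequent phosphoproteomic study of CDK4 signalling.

The customary analysis would fit a descending sigmoid and select 4 µM. However, several E2F-regulated proteins partly recover at that dose in such cells, and the fit would conceal this. We will instead compare each protein's top-dose abundance with every lower dose, reporting the lowest level, and stain the fixed cells for DNA. Controls will be an RB-deficient line and the more selective AU2-94, with growth measured throughout. Whether or not other CDKs are responsible, any rebound, G2/M increase or RB-deficient growth inhibition will move phosphoproteomics to a lower dose giving marker suppression and G1 arrest.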